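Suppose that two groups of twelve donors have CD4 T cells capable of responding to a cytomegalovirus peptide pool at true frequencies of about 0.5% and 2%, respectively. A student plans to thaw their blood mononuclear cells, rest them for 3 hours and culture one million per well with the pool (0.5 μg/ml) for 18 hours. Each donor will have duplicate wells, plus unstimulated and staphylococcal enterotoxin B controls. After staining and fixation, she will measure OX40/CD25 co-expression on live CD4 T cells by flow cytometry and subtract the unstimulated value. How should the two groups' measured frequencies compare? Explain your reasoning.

I picture a CMV-specific CD4 cell coming out of the thaw. It spends three hours recovering, then settles among monocytes and B cells that display the peptides with little need for processing. Its receptor engages within the first few hours, and OX40 and CD25 build up overnight. At 18 hours it has not yet divided, and both markers are still on its surface when it is stained. A sluggish cell might not have crossed the gate, but that should cost both groups a similar proportion.

I wonder about its non-specific neighbour, which receives IL-2 and other cytokines that are absent from the unstimulated well. Subtraction would not remove that response. However, a resting conventional cell generally needs its own receptor engaged to raise both markers strongly this early. A regulatory cell, already carrying CD25, is more susceptible and may add some events. To erase the difference, bystanders would have to add about 1.5% of all CD4 cells selectively in the low group, three times its real response. I would expect a much smaller contribution that scales with the number of true responders, largely preserving the ratio.

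So I expect the 2% group to read clearly higher, by roughly fourfold. The background-subtracted values should be in the neighbourhood of 0.5% and 2%, perhaps somewhat lower because 18 hours will not capture every capable cell. The assay is suitable for this comparison as planned.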